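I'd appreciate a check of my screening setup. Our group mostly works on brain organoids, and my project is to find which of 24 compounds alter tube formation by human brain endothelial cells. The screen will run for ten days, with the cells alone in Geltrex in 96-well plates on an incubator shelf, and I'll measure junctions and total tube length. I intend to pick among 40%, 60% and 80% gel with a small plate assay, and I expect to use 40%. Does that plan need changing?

Your pilot and your screen are the same culture: endothelial cells alone in still wells. The pilot therefore measures exactly the behavior you need, and in that setting 40% Geltrex gives better networks than 60% or 80%.

Such a pilot misleads when the chosen gel is destined for floating, shaken organoid co-cultures. Cerebral organoids develop surface networks in 80% gel even though the cells barely connect there by themselves, and softer droplets break easily during collection and shaking. Your gel will stay in its well with no tissue in it, so neither point affects your choice. Using 80% would leave your controls with almost no network for a compound to disrupt.

Mix two volumes of cold Geltrex with three volumes of cold cell suspension, dispense equal amounts into the wells, and let the gel set at 37°C before adding medium. Keep cell number and gel lot constant, put vehicle controls on every plate, and express junction counts and tube length relative to those controls. Run the ten-day screen at 40%.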